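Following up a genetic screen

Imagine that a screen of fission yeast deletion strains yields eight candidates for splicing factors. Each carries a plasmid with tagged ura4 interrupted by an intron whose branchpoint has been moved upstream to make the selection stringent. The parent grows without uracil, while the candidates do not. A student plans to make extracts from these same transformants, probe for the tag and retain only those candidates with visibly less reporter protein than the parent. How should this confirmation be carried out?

A quick blot of the screening strains could lead the student to discard real splicing mutants. A reporter weak enough to give a sharp growth difference can produce very little spliced product even in the parent. Every lane then looks nearly empty, and a true defect is scored as no difference.

The central precaution is to choose the blot reporter on its own merits. Proceed as follows.

1. Blot the parent and candidates with the screening plasmid, beside serial dilutions of extract from the parent carrying an efficiently spliced reporter. The dilutions show whether detection works and how faint a band can be seen.

2. If the parent is clear and a candidate is weaker, keep the plasmid for that candidate. If both are clear and equal, look for another cause of its growth defect. If both remain faint after loading more, move to an intermediate reporter. Anyone skipping this first blot should use an intermediate reporter from the outset.

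3. To find one, make a graded series of distances between the branchpoint and the 3′ splice site, from an efficiently spliced version to the screening version. Introduce each into the parent and the candidates. The useful distance need not carry over between introns or mutants, so let the series decide.

4. Spot fivefold dilutions on plates lacking uracil, incubate for three days at 30°C, and blot equal amounts of extract from the same transformants.

5. Select a construct that gives a clear parental band and a weaker candidate band. Do not reject it when both strains grow without uracil, since that is expected of an intermediate reporter.

6. If RT–PCR will follow, begin with the construct selected for blotting.

Document each hit's growth with the weak screening plasmid, and decide whether to retain it from a blot in which the parental band is plainly visible.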